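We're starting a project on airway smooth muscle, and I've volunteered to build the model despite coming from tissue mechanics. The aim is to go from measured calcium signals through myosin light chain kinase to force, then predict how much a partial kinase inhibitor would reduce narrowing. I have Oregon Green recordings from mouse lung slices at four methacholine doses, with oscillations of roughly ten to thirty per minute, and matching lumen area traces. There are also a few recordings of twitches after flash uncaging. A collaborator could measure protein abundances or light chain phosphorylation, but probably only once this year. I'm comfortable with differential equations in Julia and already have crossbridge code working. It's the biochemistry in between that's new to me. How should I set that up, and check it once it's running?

I'd adapt Wang and colleagues' 2008 mouse lung slice model (Biophysical Journal), which links calcium, kinase and phosphatase to Hai-Murphy crossbridges.

- Drive it with individual cell traces, since averaging erases oscillations. Oregon Green isn't ratiometric, so test several plausible calibrations.
- Start with Hill-type kinase activation (half-maximal near 0.5 µM, coefficient 3 to 4), adding a roughly one second lag constrained by your twitches.
- Let methacholine inhibit the phosphatase, or you'll attribute calcium sensitisation to the kinase.
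- Convert force to area against a tethering load, fit three doses and predict the fourth.

Spend your collaborator's measurement on light chain phosphorylation at rest and two doses, with and without inhibitor, because that constrains the kinase to phosphatase ratio. Then scale down kinase activity across all acceptable fits and test the predicted range against inhibitor-treated slices.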